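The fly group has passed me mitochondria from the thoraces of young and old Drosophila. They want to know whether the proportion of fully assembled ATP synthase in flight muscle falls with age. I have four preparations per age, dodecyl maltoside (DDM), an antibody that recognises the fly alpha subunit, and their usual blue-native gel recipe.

I need a separation that leaves the enzyme as it was in the muscle. Their recipe contains Coomassie G-250, which can pull F1 off Fo. I would count the released heads as unfinished enzyme, and if old mitochondria were more susceptible, I could mistake fragility for poor assembly. The effect has only been described qualitatively, so I have no factor to correct by.

My primary method will therefore be high-resolution clear-native PAGE. I will titrate DDM from 1–2.5 g per gram of protein, then hold that ratio for both ages. Samples get glycerol and Ponceau S, and no Coomassie goes into anything. The charge comes from 0.05% sodium deoxycholate and 0.02% DDM in the cathode buffer.

I will run 5–10 µg on a 3–12% gradient at 4°C, retain the front, and blot for the alpha subunit. Holoenzyme signal divided by total lane signal gives a semi-quantitative assembled fraction. Young flies should show little free F1. I will also run one extract both ways, since F1 seen only with dye would suggest an artefact.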